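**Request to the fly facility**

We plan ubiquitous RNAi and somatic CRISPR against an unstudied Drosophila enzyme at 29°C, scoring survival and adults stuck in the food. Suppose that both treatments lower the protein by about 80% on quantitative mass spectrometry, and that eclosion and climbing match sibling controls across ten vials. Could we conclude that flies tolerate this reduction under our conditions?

**Reply**

The usual worry is that the reagents did nothing, but your protein measurement would dispose of that.

You are also confirming one test with another that uses the same broad readout, and a weakness common to both can produce false agreement. Two drugs, for instance, can understate a fungus's dependence on an enzyme, possibly because both inhibit it incompletely. In flies, RNAi and somatic CRISPR can each cause unrelated harm, jointly suggesting a requirement that germline nulls don't bear out.

That trap needs sick flies, and yours would be healthy. Nonspecific harm cannot explain normal eclosion and climbing, and your claim covers only the depletion that you measure.

So yes, run the crosses as planned. Given that outcome, report that flies develop and climb normally at 29°C with about a fifth of the usual protein, giving the counts and confidence intervals.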